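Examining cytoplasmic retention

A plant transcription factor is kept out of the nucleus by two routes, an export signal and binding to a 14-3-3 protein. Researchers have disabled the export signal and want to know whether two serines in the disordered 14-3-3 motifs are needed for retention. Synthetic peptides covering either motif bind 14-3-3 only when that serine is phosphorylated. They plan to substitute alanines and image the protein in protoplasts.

Alanine substitution is appropriate here. It can mislead when a partner such as DYNLL1 binds an unphosphorylated strand, because changes anywhere in that footprint may weaken contact independently of phosphate. These peptides show that 14-3-3 requires the phosphate itself, so losing binding is the intended effect, and the serines need no protection. Make both single mutants and the double mutant in the export-disabled backbone. Confirm comparable expression, then compare 14-3-3 binding and the nuclear-to-cytoplasmic ratio with the parent. Reduced binding with nuclear accumulation supports phosphorylation-dependent retention.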